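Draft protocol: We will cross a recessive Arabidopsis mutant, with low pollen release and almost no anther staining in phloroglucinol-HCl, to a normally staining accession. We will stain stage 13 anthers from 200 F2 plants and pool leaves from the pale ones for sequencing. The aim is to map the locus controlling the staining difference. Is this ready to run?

Comments: A reagent that recognises one part of a variable material can make alteration look like disappearance. Phloroglucinol mainly sees coniferaldehyde residues, and pale anthers can retain lignin autofluorescence, probably with altered composition, and open normally while their pollen aborts. Paleness alone therefore says little about dehiscence.

That could well be true of this mutant, but it misleads only when colour is translated into lignin quantity or a reason for poor shedding. Here colour is itself the trait being mapped. Whether their lignin is scarce or merely different, the same plants enter the pool. Go ahead.

1. Stain the F2 anthers alongside both parents.
2. Score colour after a fixed interval.
3. Pool equal amounts of leaf from the pale plants.
4. Sequence, and locate the region enriched for the mutant parent's alleles.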